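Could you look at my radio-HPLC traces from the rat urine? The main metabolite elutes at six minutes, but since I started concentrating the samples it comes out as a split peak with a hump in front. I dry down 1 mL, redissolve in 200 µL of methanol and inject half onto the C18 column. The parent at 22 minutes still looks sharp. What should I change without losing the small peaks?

The likeliest cause is injecting 100 µL of neat methanol. That strong solvent plug carries part of the early metabolite down the column, while the more retained parent still focuses at the inlet.

Redissolve in your starting mobile phase, keeping the same volumes so that you preserve sensitivity. If the residue is stubborn, wet it with 20 µL of methanol, then add 180 µL of aqueous buffer, vortex and centrifuge. Count an aliquot against the original urine, aiming for at least 90% recovery, and check that the parent's share hasn't dropped.

For a quick test, inject 10 to 20 µL of your existing methanol sample, then a full 100 µL of the aqueous version. If both look sharp, you've solved it. If only the small injection does, concentrated urine is probably overloading the column or shifting the pH. Try 10 to 25 mM buffer at your method's pH, or clean up by solid phase extraction, counting the flow-through and washes for lost polar metabolites. If even unconcentrated urine now splits, replace the guard column.

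Should you need to load less, collect fractions every 15 to 30 seconds and count them offline, which detects small peaks much better than a flow detector. A hump that persists only in dried samples suggests degradation, so evaporate cooler and stop short of dryness.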